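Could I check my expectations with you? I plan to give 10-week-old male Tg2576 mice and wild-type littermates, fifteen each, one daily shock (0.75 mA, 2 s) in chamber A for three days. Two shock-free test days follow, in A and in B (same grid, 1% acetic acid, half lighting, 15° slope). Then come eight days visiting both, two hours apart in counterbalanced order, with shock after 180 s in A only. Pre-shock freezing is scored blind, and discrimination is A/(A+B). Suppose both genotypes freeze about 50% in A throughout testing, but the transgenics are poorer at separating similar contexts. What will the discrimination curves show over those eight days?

The ratio is 0.5 when a mouse freezes equally in both chambers, and with A steady at 50%, it can only rise through less freezing in B. The shared grid should make both genotypes generalise at first, and repeated safe visits then teach them that B differs. Could they be using something other than context? Visit order would be the obvious cue, but you counterbalance it, and scoring before the shock keeps shock reactions out of the measure. Equal freezing in A also means the ratios are directly comparable.

So I'd expect both curves to start near 0.5, perhaps slightly above after the test days. Wild types should climb over the following days. As a rough illustration, B falling to 20–25% gives 0.67–0.71. Transgenics should keep freezing in B for longer, so their curve will rise later and more slowly, with 40% in B giving only 0.56. The gap should be clearest in the middle to later sessions, and it may narrow by day eight if their deficit is mild.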